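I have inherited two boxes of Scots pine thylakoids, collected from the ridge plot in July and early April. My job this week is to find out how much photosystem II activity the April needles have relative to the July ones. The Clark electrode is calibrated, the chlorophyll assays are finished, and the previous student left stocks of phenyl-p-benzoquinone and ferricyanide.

I need nitrogen too. Illuminated pine thylakoids consume oxygen despite those acceptors, especially after winter, and dark subtraction misses it. In air, July's rise could stall and April's trace could fall, exaggerating the seasonal loss. For every sample, I will bubble the acceptor-containing buffer to zero oxygen, add thylakoids in darkness, and keep bubbling for about ten seconds until the oxygen they introduced is gone. Then I will stop the gas, seal without bubbles and promptly illuminate for a minute. I will compare early slopes as net rates, since evolved oxygen can restart uptake.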